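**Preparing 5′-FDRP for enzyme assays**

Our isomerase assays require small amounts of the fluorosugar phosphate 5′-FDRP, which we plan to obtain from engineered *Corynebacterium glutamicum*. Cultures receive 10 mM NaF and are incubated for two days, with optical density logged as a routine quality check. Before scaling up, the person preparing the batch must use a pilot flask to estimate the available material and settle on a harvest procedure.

1. **Discard no liquid from the pilot.** In *Pseudomonas putida* given fluoride, this compound is found mainly outside the cells, charged though it is. Our host may behave differently, but collecting only cell paste risks losing most of the batch.
2. **Quantify clarified broth, wash, and cell extract at 0, 2, 24, and 48 hours.** Release adds up over time. Include standards under 1 µM, since dilute broth can still be the largest pool.
3. **Spike a duplicate of each fraction before workup.** Otherwise, product lost during pellet extraction will bias the decision toward broth.
4. **Compare amounts from equal culture volumes.** Use concentration times volume over recovery, because the fractions differ greatly in size. Divide the broth amount by the three-fraction total, and purify from broth if it dominates.
5. **Check day-old cells with propidium iodide.** Passing the growth check does not exclude fluoride injury to membranes. Compare signal per unit density against equimolar NaCl and unsupplemented controls, in the parent strain too. Increased staining indicates damage but does not rule out an exporter.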